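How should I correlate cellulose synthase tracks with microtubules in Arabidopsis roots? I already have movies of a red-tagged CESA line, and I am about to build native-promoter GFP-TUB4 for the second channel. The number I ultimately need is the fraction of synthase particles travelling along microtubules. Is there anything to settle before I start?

Build the green reporter with TUB4(T166A), in which alanine replaces the phosphorylation site at tubulin residue 166. Keep the native promoter and put GFP at the N-terminus. Unmodified GFP-TUB4 marks microtubules in shoots, but in roots it stays in the cytosol, so your overlap fraction would mean little. T166A gives clear root filaments against which you can score tracks. Growth is described as normal, though only qualitatively, so check your roots against untransformed ones. Confirm the filaments with an independent label before calling any particle off-track.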